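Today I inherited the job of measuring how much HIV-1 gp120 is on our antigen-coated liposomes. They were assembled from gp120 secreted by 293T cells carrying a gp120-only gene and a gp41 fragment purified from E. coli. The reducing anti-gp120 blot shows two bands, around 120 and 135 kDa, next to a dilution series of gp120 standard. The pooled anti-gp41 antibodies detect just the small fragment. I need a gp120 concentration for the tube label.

Can I count both bands? I would hesitate if this material came from a complete env gene, because uncleaved gp160 can sit just above gp120 and remain invisible to pooled gp41 antibodies. Here the two subunits were made separately in different hosts, so no precursor ever existed. I can read the doublet as gp120 glycoforms without further identification blots. I will subtract background, add the two intensities from an unsaturated exposure, read the total against the standard curve, and correct for dilution and loaded volume to get the concentration.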